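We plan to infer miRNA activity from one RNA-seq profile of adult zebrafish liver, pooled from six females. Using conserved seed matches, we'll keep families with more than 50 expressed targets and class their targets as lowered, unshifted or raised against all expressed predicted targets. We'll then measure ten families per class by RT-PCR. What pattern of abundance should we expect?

Tiny, noisy target sets would be the usual concern, but your cutoff excludes them. I'd think harder about using the size of an effect to gauge the amount of its cause. Once something is too scarce to have a measurable effect, having still less of it changes little, and any remaining spread in the readings may come from the things being measured.

Your effect is repression, and your unshifted class probably already contains many miRNAs too scarce to repress. Raised sets may simply contain different kinds of genes. In mammals they tend to have longer, GC-poorer 3′UTRs, though that isn't a proven cause. If you expect three descending steps of abundance, you could mistake a missing bottom step for a failed assay.

In mouse and human tissues, lowered targets generally mark more abundant miRNAs, while miRNAs with raised targets are not detectably scarcer than those with unshifted targets. I suspect zebrafish will also give two levels, but that needs checking. Compare lowered with unshifted, and separately raised with unshifted, since an overall correlation could come entirely from the lowered class. Compare UTR length and GC content too. Unless the raised class proves scarcer, report both it and the unshifted class as showing no detected repression.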